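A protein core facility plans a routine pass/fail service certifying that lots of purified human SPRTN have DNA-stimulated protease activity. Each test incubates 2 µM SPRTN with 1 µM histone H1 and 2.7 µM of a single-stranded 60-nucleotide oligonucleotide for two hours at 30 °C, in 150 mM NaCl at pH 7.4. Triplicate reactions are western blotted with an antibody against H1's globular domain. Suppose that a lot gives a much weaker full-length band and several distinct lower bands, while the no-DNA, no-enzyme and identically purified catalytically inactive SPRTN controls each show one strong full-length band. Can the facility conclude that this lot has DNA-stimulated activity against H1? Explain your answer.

The blot shows me where the H1 globular-domain epitope ends up by size, so I need to know whether anything besides SPRTN cleavage could weaken the full-length band and create lower ones.

H1 is very basic and binds DNA, so it could precipitate with the oligonucleotide or stick to the tube. Poor loading or transfer could also weaken the band. None of these produces distinct smaller species, however, and the no-enzyme and inactive-enzyme reactions contain the same H1 and DNA yet retain a strong band. Those controls also exclude fragments already in the substrate and spontaneous breakdown over two hours.

SPRTN cleaves itself in the presence of DNA, so an antibody that cross-reacted with its fragments could give lower bands that depend on both DNA and an intact active site. But that would not deplete full-length H1, and I would expect such an antibody to detect intact SPRTN in the controls, which show only one band. Cleavage might destroy the epitope in some H1 fragments, but that would only hide products, which matters little for a pass/fail call.

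A co-purifying protease is the other serious candidate. It would have to be silent without DNA and also absent from the identically purified inactive mutant. A contaminant unique to one lot is conceivable, but one that also happens to need DNA is a strained explanation when the tube contains 2 µM of a known DNA-activated protease.

The enzyme is in excess over substrate, so I cannot infer multiple turnover or specific activity, but the certificate claims neither. Nor does it matter whether DNA acts by activating SPRTN or by bringing it together with H1, since both count as stimulation, and the no-DNA comparison shows that directly.

I see no material risk of a false pass with this pattern in triplicate. The facility can conclude that the lot has DNA-stimulated activity against H1 under these conditions and run the service as planned.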